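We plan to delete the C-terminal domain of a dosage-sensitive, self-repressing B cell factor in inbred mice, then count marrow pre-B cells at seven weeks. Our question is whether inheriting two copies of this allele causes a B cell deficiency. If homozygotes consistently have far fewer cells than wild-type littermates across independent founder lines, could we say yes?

You are editing a protein that governs its own abundance, and excess can mute a contrast. A reporter designed to be degraded, for instance, glows even in negative controls when overproduced, probably by outpacing disposal. Your homozygotes might likewise carry two- to threefold more protein, softening the defect. To measure the domain's contribution at normal dosage, you would need deletion-over-null mice and protein measurements.

But you are asking what this genotype does to a mouse. Any rise in protein is among its consequences, so it cannot invalidate your answer. Keep the homozygote and littermate comparison as planned. With that result, you could report that two copies cause a deficiency.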